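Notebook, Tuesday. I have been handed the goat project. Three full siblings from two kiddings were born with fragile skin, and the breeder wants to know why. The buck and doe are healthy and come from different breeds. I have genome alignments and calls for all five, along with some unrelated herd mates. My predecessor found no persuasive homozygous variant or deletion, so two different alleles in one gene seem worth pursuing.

My first instinct is to require one variant from the buck and another from the doe. But that stakes everything on two more calls being right. If either animal is wrongly typed as reference beside a homopolymer, I will never see the gene.

So I will begin with what the kids share: at least two rare heterozygous coding or splice-region variants per gene, looking beyond the known skin genes to all of them. The adults' genotypes will then help me rank and phase.

What if an allele has no apparent source? Three separate mutations are implausible. I need to distinguish an overlooked carrier from mosaicism or noise, which means viewing the family's reads for alternate counts, depth, strand bias and nearby indels. The herd mates will help expose recurring artifacts. Where an adult has few reads, I will keep the pair pending Sanger confirmation.

I do not know how common these misses are in our pipeline. I will tally convincing shared variants without a parental call, within repeats and elsewhere, to get an idea.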